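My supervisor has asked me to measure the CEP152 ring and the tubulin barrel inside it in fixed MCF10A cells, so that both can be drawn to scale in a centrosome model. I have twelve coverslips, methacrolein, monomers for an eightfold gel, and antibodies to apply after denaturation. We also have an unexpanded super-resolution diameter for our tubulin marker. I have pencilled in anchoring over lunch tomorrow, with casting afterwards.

On reflection, lunch will have to wait, because methacrolein needs just 7–10 minutes. Left longer, it keeps dense structures from opening up with the gel. I would lose around 15% of the barrel's width by 20 minutes and about a third by three hours. The gel would still swell eightfold, so dividing by its factor would put an undersized centriole into our model without warning.

I will use 0.1% (v/v) at 37 °C, set a timer for eight minutes, pull the solution off immediately, and do three PBS washes of 5 minutes before any monomer goes on. Shorter is no safer, since too little anchoring also gives small rings.

I cannot assume that this lightly tested window suits CEP152. I will measure some 20 end-on barrels at one consistent level, divide their mean by our unexpanded tubulin diameter, and look for agreement with the gel factor. I also want unbroken staining and a CEP152-to-tubulin diameter ratio matching unexpanded cells. Four spare coverslips will cover 3, 7, 10 and 20 minutes if needed.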